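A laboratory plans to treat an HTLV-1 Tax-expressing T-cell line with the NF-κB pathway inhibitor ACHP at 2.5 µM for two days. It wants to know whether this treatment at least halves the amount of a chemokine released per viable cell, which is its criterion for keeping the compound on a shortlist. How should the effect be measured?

Any chemokine assay will lie downstream of the same intervention, and measurements with a common limitation can agree misleadingly. X-ray readings from different points on a leaf, for instance, may concur because all miss the metal-poor tissue. Here, blocking NF-κB can destabilise Tax, so lower output could reflect less inducer. Evidence differs between laboratories, and anyone placing NF-κB between Tax and a gene should check and match Tax protein.

This laboratory, however, makes no claim about the route. A halving caused by Tax loss meets its criterion equally well. Seed washed cells with drug or vehicle, assay the supernatants by ELISA at two days, normalise to viable counts, and compare independent replicates.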